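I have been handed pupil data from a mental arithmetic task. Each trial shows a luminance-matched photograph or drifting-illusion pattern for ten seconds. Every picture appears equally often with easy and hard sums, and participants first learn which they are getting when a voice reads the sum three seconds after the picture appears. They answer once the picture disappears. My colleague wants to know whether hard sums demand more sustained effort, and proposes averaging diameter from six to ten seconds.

Would starting at six seconds throw away anything we need? A late window causes trouble when the comparison is between kinds of picture. Even at equal luminance, their traces can part within about half a second, and an illusion can produce a brief constriction whose recovery later passes for dilation. For that question I would score the entire presentation and measure the early slope.

Here, though, the comparison is between easy and hard sums over the same pictures, and nobody knows the difficulty until three seconds in. Whatever a picture does to the pupil at onset, it does equally in both conditions. Those opening seconds cannot contain a response to the sum, and the hypothesis concerns only sustained effort.

I will use the proposed window. After handling blinks, I will subtract each trial's mean diameter in the half second before the voice starts, average from six to ten seconds, and calculate hard minus easy for each participant. I will report the mean paired difference with its confidence interval, alongside the traces.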